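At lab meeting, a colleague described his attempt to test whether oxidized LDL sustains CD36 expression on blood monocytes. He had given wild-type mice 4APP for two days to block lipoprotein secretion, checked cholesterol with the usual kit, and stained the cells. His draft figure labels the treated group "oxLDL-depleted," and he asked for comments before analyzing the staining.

Cholesterol cannot justify that label. Total oxidized LDL is roughly LDL concentration times oxidation per unit, and 4APP can halve the first while the second nearly doubles. His mice may therefore be as exposed as the controls. Evidence for this is limited, so he should check directly by assaying equal volumes of EDTA- and antioxidant-protected plasma with the oxidized-phospholipid antibody E06. Unless the signal per mL falls beyond assay and vehicle variation, he should drop the label and reduce oxidation too, for instance by comparing drug with vehicle in Nox2-deficient mice.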